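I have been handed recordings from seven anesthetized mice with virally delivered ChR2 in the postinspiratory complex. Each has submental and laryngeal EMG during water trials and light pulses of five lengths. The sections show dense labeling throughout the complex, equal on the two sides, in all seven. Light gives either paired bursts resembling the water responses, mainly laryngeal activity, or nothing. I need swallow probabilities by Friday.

Could those paired bursts be something else? That worry arises with sparse, uneven expression, which may drive both muscle groups with the larynx peaking first, for only as long as the light stays on. Such responses would need their own category. But every mouse here is densely and symmetrically labeled, so that cause is absent.

I'll score as usual against each animal's water responses, marking trials as swallow, laryngeal activation or no response. Then I'll divide swallows by pulses delivered, for each mouse and pulse length.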